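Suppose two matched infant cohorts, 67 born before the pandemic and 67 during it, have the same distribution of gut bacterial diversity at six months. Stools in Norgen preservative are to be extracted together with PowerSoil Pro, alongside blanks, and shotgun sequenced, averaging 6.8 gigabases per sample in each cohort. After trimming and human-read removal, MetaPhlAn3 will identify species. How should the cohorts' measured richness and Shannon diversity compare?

Let's begin with what gets counted. MetaPhlAn3 maps reads to species-specific marker genes, so measured richness is the number of catalogued species with enough marker coverage to be detected. Shannon diversity also reflects their relative abundances and is driven mostly by the commoner species. With no biological difference, we need something that treats the cohorts unequally to produce a systematic gap.

Depth is our first candidate, because more reads reveal more rare species. But both cohorts average 6.8 gigabases, roughly 45 million reads if they are 150 bases long, which is ample for a fairly simple six-month gut community. We would probably need a severalfold difference in usable depth, or many very shallow samples in one cohort, to shift richness appreciably. Shannon diversity would move even less. Human reads are usually a small share of healthy infant stool, so their removal is unlikely to create such a gap, and we can confirm that from the retained read counts.

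Next, could we lose or gain species unequally? The pre-pandemic stools will presumably have been stored longer, but the preservative stops growth and stabilises DNA, so it would take substantial, selective degradation to matter. Both cohorts share the same bead-beating extraction, making lysis bias similar. Reagent contaminants could add species, but stool DNA should overwhelm them, and the blanks would expose an important contribution.

We should therefore expect similar measured richness and Shannon diversity in the two cohorts, with broadly overlapping distributions and only chance differences between their averages. Both may fall somewhat below the true values because very rare or uncatalogued species are missed, but nothing described suggests that this would favour either cohort. The particular species present could still differ, since equal diversity does not require equal composition.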